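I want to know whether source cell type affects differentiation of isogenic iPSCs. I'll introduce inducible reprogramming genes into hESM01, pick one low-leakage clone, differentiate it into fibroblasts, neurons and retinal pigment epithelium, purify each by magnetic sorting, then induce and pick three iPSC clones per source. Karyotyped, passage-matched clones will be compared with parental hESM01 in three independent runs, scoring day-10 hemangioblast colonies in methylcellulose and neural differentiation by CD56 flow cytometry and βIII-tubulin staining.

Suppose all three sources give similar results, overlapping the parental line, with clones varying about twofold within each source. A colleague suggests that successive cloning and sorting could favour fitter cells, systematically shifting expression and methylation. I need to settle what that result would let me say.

In a secondary reprogramming system, every somatic cell descends from one clone carrying the same inducible genes at the same insertion sites. Genetic background and factor delivery are therefore matched, leaving the cell type passed through as the main difference between groups. Independent iPSC clones show how much variation arises without any change of source.

Could selection for fitter cells explain the similarity? The first cloning step is shared by all three groups, so anything it fixed cannot create a difference between them. Magnetic sorting selects on surface markers in bulk, and is a weak bottleneck for growth advantage. Picking iPSC colonies does favour cells that reprogram and grow well, but it applies to every source and is part of making any iPSC line. To hide a real source effect, selection would have to pull all three groups to the same behaviour in both blood and neural assays, and that behaviour would also have to match parental hESM01, which underwent none of these steps. The parental overlap gives no sign of a shared shift large enough to affect these readouts, while karyotyping and passage matching limit the obvious effects of culture adaptation. Some expression or methylation changes may exist, but the claim concerns differentiation, which was measured directly. The suggestion does not change the interpretation.

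The result would let me say that, in this hESM01 background and at the passages tested, fibroblast, neuronal and retinal pigment epithelial origin had no detectable effect on hemangioblast colony formation or neural differentiation, and that the iPSCs performed comparably to the parental line. Any source effect was too small to stand out against roughly twofold clonal variation with three clones per source. I would plot each clone's mean across the three runs, treating clones as the biological replicates. For choosing a line to use, the individual clone matters more here than its source.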